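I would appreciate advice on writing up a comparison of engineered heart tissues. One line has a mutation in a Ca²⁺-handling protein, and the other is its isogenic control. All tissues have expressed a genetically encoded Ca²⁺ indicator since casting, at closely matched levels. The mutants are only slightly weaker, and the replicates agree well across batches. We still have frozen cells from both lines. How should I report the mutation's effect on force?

Report the present deficit as conditional on indicator expression, and grow indicator-free tissues before calling the mutation mild. A sensor that binds Ca²⁺ for weeks can partly treat a Ca²⁺-driven disease while impairing controls. Your figure could be a substantial underestimate, and neither matched expression nor consistent replicates would reveal that.

Thaw both lines and cast untransduced, empty-vector and indicator tissues side by side. Start with eight per line per arm, use equal viral doses, and repeat in independent batches. Hold age, pacing and bath Ca²⁺ constant.

Divide mean mutant force by mean control force within each arm. One minus the untransduced ratio is the deficit to publish. The empty-vector arm shows what transduction alone does. Dividing the indicator ratio by the empty-vector ratio measures the distortion, with values above one pointing to masking. Estimate its uncertainty from the genotype-by-vector interaction on log force, allowing for batch, and inspect raw forces to see which genotype moved.

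Do not borrow a correction factor. Evidence is limited, and your mutation and sensor may behave differently.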